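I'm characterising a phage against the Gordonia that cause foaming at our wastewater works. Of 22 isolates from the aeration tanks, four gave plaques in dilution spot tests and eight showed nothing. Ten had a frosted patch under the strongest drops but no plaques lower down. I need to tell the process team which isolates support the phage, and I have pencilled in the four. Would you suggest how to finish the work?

Keep the ten frosted isolates marked as undetermined and give them a liquid test. Such patches can arise without replication, but they also occur when a phage reproduces and cannot spread well enough to make plaques. Stopping at four could leave out real hosts.

Start an exponential-phase culture of each, add roughly one phage per ten cells and titrate immediately. Alongside, set up phage in medium only, phage with its propagation strain, and every isolate without phage. After 24 hours of shaking at their normal growth temperature, remove the cells and titrate again. Use propagation-strain lawns for all counts.

Do this in duplicate on two separate occasions and calculate log10(final titre / starting titre). Add an isolate to your four if its rise consistently exceeds both counting error and any shift in the medium-only flask, noting that it was identified in broth. Repeat close calls, and report the others as showing no amplification under these conditions.

Tell the team that this establishes where the phage multiplies. Whether it holds back Gordonia growth requires killing curves.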